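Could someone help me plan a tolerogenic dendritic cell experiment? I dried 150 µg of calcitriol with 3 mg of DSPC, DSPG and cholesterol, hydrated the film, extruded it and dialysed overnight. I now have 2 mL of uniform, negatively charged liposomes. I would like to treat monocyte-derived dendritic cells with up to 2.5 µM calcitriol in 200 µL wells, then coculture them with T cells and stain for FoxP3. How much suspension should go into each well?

Remake the batch with DOPC in place of DSPC, unless you need rigid membranes. Cholesterol-containing DSPC liposomes end up with roughly 2% of the calcitriol you add, whereas DOPC gives roughly 60%. Tightly packed saturated chains probably exclude the drug, although that is unproven. Substituting cationic DPTAP for DSPG will not help, and size, polydispersity and zeta potential look similar at either loading. Then work through these steps.

1. Estimate the stock as µM = 2.4 × input in µg × fraction retained / final volume in mL. Your amounts predict about 3.6 µM with DSPC or 108 µM with DOPC. Assuming complete loading gives 180 µM, which would turn your intended 2.5 µM into about 0.05 µM with the present batch.

2. See whether the top dose fits. You would need about 140 µL of DSPC stock in a 200 µL well, compared with under 5 µL of DOPC stock. Confirm that the cells tolerate the accompanying lipid. Settling for a lower dose could cost you the FoxP3 response.

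3. Keep an aliquot before extrusion and another after dialysis, and run both on reversed-phase HPLC for calcitriol and lipid. Percent loading is 100 × drug concentration after dialysis / concentration before extrusion, multiplied by final volume / initial volume if the volume changed. If drug and lipid fall together, you lost vesicles. If mainly drug disappears, loading was poor.

4. Calculate well volumes from each batch's measured content. With poor loading, the variation between batches can rival the mean.

5. Include empty liposomes at each batch's lipid dose, and free calcitriol as an activity comparison.

6. Reassay after storage. Size and charge can hold for three months at 4 °C, but that does not establish that the drug stays in.

The retention estimates come from one laboratory. Your drug-to-lipid ratio suits them, but a different cholesterol content or purification could shift them, so let your own assay decide.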